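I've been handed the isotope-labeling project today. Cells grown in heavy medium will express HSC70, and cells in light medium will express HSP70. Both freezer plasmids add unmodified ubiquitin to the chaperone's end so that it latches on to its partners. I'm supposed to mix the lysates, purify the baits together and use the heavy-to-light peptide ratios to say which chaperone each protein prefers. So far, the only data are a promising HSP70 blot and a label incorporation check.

Mixing cancels handling differences, but it can't restore conjugates lost before lysis. Wild-type ubiquitin can cost HSC70 practically its whole catch while leaving HSP70's alone, probably because lysine 48 chains attract the proteasome. I'd then call shared partners HSP70-specific, and a label swap would agree.

So my first job is putting K48R ubiquitin into both plasmids, before growing any more labeled cells. The degradation explanation hasn't been measured directly. I could probe it by blotting old and new fusions with and without a short proteasome block, though that diagnostic is unvalidated.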